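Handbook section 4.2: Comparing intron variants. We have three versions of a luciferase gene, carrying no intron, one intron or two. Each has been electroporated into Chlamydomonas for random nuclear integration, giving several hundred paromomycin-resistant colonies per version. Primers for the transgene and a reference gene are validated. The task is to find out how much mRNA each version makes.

1. Assay luciferase in about 160 random colonies per construct, subtracting parental signal and dividing by chlorophyll fluorescence. Often most are silent, which can flatten RT-qPCR differences in unscreened pools.
2. If roughly a third or fewer express, retest each construct's best five, because expression can fade, and extract their RNA.
3. Report fold changes as comparing top expressers. Give the fraction expressing separately, since selection hides it.
4. Confirm that amplification clears parental and no-reverse-transcriptase controls and tracks luciferase, because evidence for this precaution is thin and labs' results vary.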